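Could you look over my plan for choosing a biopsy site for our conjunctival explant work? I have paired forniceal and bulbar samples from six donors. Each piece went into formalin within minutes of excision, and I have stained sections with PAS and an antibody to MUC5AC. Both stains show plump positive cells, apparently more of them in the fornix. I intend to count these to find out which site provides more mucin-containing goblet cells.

Goblet cells store mucin, so a stain can stay positive after synthesis has ended. That becomes misleading when cells spend days in culture and their staining is taken as evidence of continued production. Your samples were fixed at excision, so the stains show the goblet cells present in the eye, which is what you want to know.

Go ahead with the counts. Code the slides, score positive cells per millimeter of epithelium in several well-spaced sections, and average them for each biopsy. Then compare the sites as six donor-matched pairs.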